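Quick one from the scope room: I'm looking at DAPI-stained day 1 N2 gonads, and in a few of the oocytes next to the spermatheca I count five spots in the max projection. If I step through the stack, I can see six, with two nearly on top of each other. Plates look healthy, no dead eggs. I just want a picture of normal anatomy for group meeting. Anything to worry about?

Nothing to worry about. Six DAPI bodies is the normal count at diakinesis, one bivalent for each chromosome pair. A max projection discards depth, so two bivalents lying above one another merge into one spot. The count from the stack is the one to trust.

For group meeting, pick an oocyte whose six bivalents are well spread, usually among the last two or three before the spermatheca. Take steps of about 0.2 to 0.3 µm with a 60x or 100x oil objective, and project only the slices through that nucleus to keep sheath nuclei out. If you prefer the stack you already have, a slightly rotated 3D projection in Fiji should separate the pair. A whole gonad view with that nucleus as an inset and scale bars makes a good slide.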